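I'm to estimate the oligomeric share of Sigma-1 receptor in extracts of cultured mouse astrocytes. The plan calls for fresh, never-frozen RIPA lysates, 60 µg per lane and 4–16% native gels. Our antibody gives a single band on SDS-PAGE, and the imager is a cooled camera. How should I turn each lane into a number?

Freeze-thaw aggregation would be most people's worry, but these lysates won't see a freezer.

What bothers me is having only one witness to identity, tested somewhere else. A new setting contains things the original test never excluded, and they get tallied as the real article. I remember that a glow marking mutant cells in fly wing tissue also appears in nonmutant brain lineages, probably because they silence a repressor epigenetically. Clean wings can't vouch for brains.

Nor can my denaturing blot vouch for a native one. If the antibody binds some unrelated large complex, I'll overestimate assembly.

There is a precedent in a cell line, where heavy native loading gives a top band that remains in knockouts and fades with less protein, source unknown. I can only suspect it in astrocytes, but I'll provisionally call any such band non-specific. To settle it, I'll run knockout astrocytes beside wild type at 25 and 60 µg. I'll also give cells the antagonist BD-1047, 2 µM for three hours, which should move lower protomer signal into the middle oligomer region. If those two regions shift and are missing from the knockout, my number will be middle over middle plus lower.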